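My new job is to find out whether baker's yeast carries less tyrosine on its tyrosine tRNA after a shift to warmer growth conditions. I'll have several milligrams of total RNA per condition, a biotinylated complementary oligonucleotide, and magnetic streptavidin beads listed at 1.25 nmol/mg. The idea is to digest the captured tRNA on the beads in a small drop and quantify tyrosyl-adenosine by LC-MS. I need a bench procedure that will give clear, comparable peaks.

The amount to settle first is the beads. For 500 pmol of probe, 0.5 mg provides 625 pmol of capacity. I'd be tempted to double that for insurance, but in a digest near 20 µl, doing so costs about 60% of the signal. That is established for E. coli phenylalanine tRNA with one bead product, so my yeast tRNA needs its own check.

1. I'll split one RNA preparation into replicate tubes for 0.5 mg and 1 mg of beads. Controls without RNase and with an unrelated probe will run alongside, and should yield no product.

2. In each tube, I'll hybridize 250 µg of RNA with 500 pmol of probe in 500 µl of 2× SSC, pH 4.8, for one hour at 50°C. Then I'll cool, capture on the assigned beads, and wash.

3. I'll resuspend in 10 µl of that buffer, add 11 µl of RNase A (1.51 U/µl in 200 mM sodium acetate), and leave it for ten minutes at room temperature.

4. I'll quench for ten minutes with 2.2 µl of 50% trichloroacetic acid, then spin for ten minutes at 21,000 × g.

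5. I'll measure the supernatant volume, because wash carryover varies, and add internal standard to a fixed aliquot. At this stage the standard can't account for anything the beads have cost me.

6. After LC-MS, I'll add the 2′ and 3′ isomer areas, divide by the standard's area, and multiply by supernatant volume over aliquot volume. The bead mass with the higher result becomes my working amount, though it may not be the optimum.

If the peaks are faint, I'll try 500 µg of RNA. That gives about 75% more in the E. coli assay, with no established gain beyond it. Then warmed and unwarmed cultures all get the same RNA input and the same bead mass.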